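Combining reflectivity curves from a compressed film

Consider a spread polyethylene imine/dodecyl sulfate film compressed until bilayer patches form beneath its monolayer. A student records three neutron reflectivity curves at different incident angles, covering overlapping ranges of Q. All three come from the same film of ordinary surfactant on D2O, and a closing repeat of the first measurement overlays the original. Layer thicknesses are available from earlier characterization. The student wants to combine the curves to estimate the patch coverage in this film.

Refine the three curves against a single model with one shared coverage. Coverage may need separate values when curves come from different isotopic compositions, since deuteration may shift the assembly of structures beneath a monolayer. Here, one stable film supplied every curve, and only the angle changed. Separate coverages would have no physical basis.

Represent the film as chains, headgroups, bound polymer, bilayer and underlying polymer. Obtain each layer's scattering length density from Σφᵢρᵢ, where φᵢ is a component's volume fraction and ρᵢ is its scattering length density after proton exchange. Constrain the thicknesses to their known ranges, and keep the molar amounts of chains and headgroups equal.

Apply the appropriate resolution and normalization at each angle, confirm that the overlapping regions agree, and fit all points simultaneously. A step between segments calls for a check of the data reduction.

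Because one contrast constrains a layered model only loosely, examine the correlation between bilayer and polymer fractions when estimating uncertainty. Quote the resulting coverage as that of ordinary surfactant on D2O.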